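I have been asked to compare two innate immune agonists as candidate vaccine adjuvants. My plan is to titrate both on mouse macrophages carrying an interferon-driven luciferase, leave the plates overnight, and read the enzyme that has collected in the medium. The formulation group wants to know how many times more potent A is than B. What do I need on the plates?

I need two readout times, since one cannot tell me whether the answer depends on when I stop. In human THP-1 reporter cells, diABZI-3's advantage over SR-717 grows around 70-fold from 8 to 24 hours. If my macrophages behave anything like that, an overnight figure alone would mislead.

I'll fit complete curves at both times in three independent runs and test whether log(EC50_B / EC50_A) shifts. Should it shift, I'll compare onset at equally effective doses. The formulation group will get each ratio with its hour attached.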